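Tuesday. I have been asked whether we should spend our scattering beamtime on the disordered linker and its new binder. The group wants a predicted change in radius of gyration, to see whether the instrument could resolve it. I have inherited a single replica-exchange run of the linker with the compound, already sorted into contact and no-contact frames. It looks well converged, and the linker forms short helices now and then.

My prediction needs a baseline corresponding to the compound-free sample. No-contact frames can be about 1 Å too expanded despite looking converged, so I could promise shrinkage that doesn't exist. I can't assume that offset applies here, so I'll measure it by simulating the linker alone with matching force field, box, ladder and length. I'll subtract that mean from the contact and all-frame means, adding blocking errors in quadrature. I'll also map size against helicity. If compact helices gain population while mean size holds, I'll suggest a helicity measurement instead.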